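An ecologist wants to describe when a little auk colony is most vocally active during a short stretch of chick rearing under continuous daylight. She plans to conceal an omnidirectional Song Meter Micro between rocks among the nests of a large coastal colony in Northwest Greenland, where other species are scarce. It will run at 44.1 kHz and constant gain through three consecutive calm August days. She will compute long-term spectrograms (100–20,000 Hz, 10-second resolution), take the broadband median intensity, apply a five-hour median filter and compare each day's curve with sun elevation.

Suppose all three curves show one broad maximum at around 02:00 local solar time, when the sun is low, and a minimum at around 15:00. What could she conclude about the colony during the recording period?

Using sound intensity as an index of calling works best for dense choruses, such as those of insects, frogs or colonial birds. It relies on one source dominating the recording, on calls overlapping enough to shift a median, and on stable recording conditions. A fixed-gain recorder among the nests of a large little auk colony, with few other species present, meets those conditions well.

The main alternative is a daily cycle in background noise. To produce these curves, it would have to rival the nearby birds across much of the frequency band and peak at the same hour each day. Wind is unlikely to do that at a sheltered microphone in calm weather. Calm-water surf is weak and weighted towards low frequencies, while tidal noise would generally have a twice-daily component. Meltwater should be loudest in the afternoon or evening, nearer the observed minimum. None is a persuasive explanation.

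Wingbeats also contribute to intensity, but passing flocks are intermittent and a five-hour median favours the sustained chorus. Listening to excerpts from the peaks and troughs would readily confirm the contribution of calls. The same smoothing preserves a 24-hour cycle, although the peak and trough should be treated as broad periods.

She can reasonably conclude that, during these three days, the colony had a daily rhythm in vocal activity despite continuous daylight, with the greatest output around 02:00, when the sun was low, and the least in mid-afternoon. This describes the collective output of birds within earshot, which could reflect more birds being present, more calling per bird, or both. It establishes an association with low sun during this part of chick rearing, without showing that sun elevation causes the rhythm.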